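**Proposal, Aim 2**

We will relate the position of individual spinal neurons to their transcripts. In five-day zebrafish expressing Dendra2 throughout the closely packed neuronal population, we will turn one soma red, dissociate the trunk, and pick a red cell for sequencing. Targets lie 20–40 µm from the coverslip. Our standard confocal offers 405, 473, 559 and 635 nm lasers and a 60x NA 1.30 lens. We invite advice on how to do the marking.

**Review**

Everything rests on a label being unique, because dissociation erases all other evidence of position. Yet that label will be written with light inside a responsive volume. Whenever one beam suffices to trigger a change, material in front of and behind its focus can change too.

The obvious 405 nm line would thus redden neurons stacked over and under the target, even at low power. You could pick one of those and assign its transcripts to the wrong position, with no way to discover the mistake.

I recommend primed conversion, which uses blue and red light together. You need not budget for beam-separating optics, since your present instrument can confine conversion to roughly 4–8 µm axially, probably because both colours must coincide. Those widths come from gels, and effects on cell health are untested, so allow for a pilot.

Please specify 2–4 µW at 473 nm and about 500 times more, 1–2 mW, at 635 nm, measured at the sample. Apply both simultaneously to a 4–5 µm circle within the soma, at around 2 µs per pixel. Check with 559 nm between bouts, and if the red is faint, scan longer without raising the blue, which bleaches Dendra2. Confirm a solitary red soma in side views before dissociating each larva.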